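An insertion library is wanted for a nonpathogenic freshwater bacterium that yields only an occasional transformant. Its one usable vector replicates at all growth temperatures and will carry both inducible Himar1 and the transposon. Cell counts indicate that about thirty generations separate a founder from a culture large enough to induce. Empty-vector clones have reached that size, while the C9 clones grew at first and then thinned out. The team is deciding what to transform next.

Use Himar1 E137K, retaining glutamine 131, behind a tet promoter and a theophylline riboswitch.

Every recovered mutant requires a lineage that lasted until induction and then transposed. Yield is therefore proportional to a(1 − p)^g, where a is induced activity, p is loss per generation and g counts generations. Borrowing the approximate E. coli activities of 50 and 20 times wild type gives

C9 yield / E137K yield ≈ 2.5 × [(1 − p_C9)/(1 − p_E137K)]^g.

Suppose the bracket equals 0.9. C9 then loses its lead after about nine generations and trails roughly tenfold by thirty. This is why it merits first trial for brief expansion on temperature-sensitive plasmids, yet is a poor bet here. The riboswitch may sacrifice some induced activity, but that cost is paid once, whereas leakage costs cells repeatedly.

These numbers are illustrative, and leakage is an inferred explanation. The recommended design persists and transposes in Chlamydia. Verify it here through at least thirty generations under selection beside empty vector, then compare unique chromosomal junctions with and without induction.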